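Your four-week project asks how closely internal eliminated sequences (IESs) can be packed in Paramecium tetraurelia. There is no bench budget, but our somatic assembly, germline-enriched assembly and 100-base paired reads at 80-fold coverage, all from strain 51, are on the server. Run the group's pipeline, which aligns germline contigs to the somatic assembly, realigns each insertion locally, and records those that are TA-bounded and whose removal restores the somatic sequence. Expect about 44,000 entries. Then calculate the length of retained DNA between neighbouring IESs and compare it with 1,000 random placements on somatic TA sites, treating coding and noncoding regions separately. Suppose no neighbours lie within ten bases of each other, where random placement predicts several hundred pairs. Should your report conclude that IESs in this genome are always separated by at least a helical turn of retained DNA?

Zero against several hundred is far beyond chance, so we need to work out what produces the gap. A local shortage of TA sites won't explain it, because our random placements use real ones, and treating coding and noncoding DNA separately handles the broad difference in IES density. Patchy germline coverage would lose entries, but it gives no obvious reason to lose every close pair while keeping about 44,000 IESs.

However, the real IESs had to survive alignment and filtering, whereas the random ones are just coordinates that can never be missed. Let's follow two IESs separated by six retained bases through the pipeline. To report both, the aligner must open two gaps around a six-base match. It may score better by opening one long gap and accepting a few mismatches or a small indel beside it. Removing that merged insertion also removes the retained bases, so it fails to restore the somatic sequence and may be discarded. Local realignment need not rescue it, since the anchor is just as short. Longer spacers anchor better, so the software could create a minimum spacing near ten bases.

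Crowding of the excision machinery could also impose a real limit, but the resemblance to a helical turn cannot distinguish these explanations. Neither can 80-fold coverage by itself, because even perfect sequence could be misaligned this way.

We should therefore leave that conclusion out, and first plant pairs of known IESs at somatic TA sites, with spacers from zero to about thirty bases, and run those synthetic contigs through the unchanged pipeline. If close pairs vanish, we report that spacing as unresolved. If they are recovered well, we can report strong depletion in the assembled sequence, though still not "always". I am sure the present comparison is insufficient, while the blind spot remains a serious but untested risk.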